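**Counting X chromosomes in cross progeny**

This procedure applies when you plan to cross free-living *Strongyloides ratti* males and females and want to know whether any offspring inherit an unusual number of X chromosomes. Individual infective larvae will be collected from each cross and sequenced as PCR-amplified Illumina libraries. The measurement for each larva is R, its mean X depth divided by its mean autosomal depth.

1. Sequence known XX infective larvae alongside the progeny. Normal females give roughly 0.7 in such libraries, so simply doubling R would suggest 1.4 X chromosomes.
2. Calculate your controls' mean ratio, b. A local value is needed because labs obtain differing results and 0.7 reflects only one dataset.
3. If b is low, try 2R/b as the copy number. A shared bias cancels algebraically, although the calls' reliability is unconfirmed.
4. If b is near 1, there is no deficit to remove, so report 2R.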